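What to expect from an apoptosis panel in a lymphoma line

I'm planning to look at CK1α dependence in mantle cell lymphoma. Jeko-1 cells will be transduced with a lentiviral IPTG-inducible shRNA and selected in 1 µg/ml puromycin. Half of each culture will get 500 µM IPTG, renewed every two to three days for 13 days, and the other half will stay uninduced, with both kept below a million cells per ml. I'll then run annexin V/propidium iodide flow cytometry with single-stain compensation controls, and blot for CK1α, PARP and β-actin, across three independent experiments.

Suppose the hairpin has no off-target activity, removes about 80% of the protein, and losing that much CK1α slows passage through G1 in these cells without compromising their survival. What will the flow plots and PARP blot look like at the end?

The induced and uninduced flow plots should look essentially the same. Most cells will sit in the annexin V-negative, PI-negative quadrant, with similar small populations of early apoptotic and dead cells. PARP will be mainly full length at about 116 kDa, with any faint 89 kDa fragment equal between lanes. CK1α will fall to about a fifth of control relative to β-actin.

Annexin V reports exposed phosphatidylserine, PI reports leaky membranes, and PARP cleavage reports caspase activity. A cell that simply takes longer to get through G1 triggers none of these. The faster uninduced cultures could become crowded and start dying over 13 days, but keeping both below a million cells per ml with regular feeding makes that unlikely to matter.

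The dependence will show up in cell numbers, with induced cultures expanding more slowly and needing less dilution. Record counts and split ratios to plot cumulative growth. DNA staining of fixed cells should also show a larger G1 fraction, which PI in the unfixed annexin assay cannot reveal.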